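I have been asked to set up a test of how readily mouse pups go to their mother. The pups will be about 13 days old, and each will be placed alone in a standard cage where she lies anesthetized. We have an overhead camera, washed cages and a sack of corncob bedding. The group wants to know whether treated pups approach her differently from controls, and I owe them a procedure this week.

The floor is my most important decision. Fresh bedding looks like good odor control, but on it most pups this age may freeze, probably because the place is unfamiliar. I cannot rely on the mother's scent to get them moving. Latencies would pile up at the cutoff, hiding a real difference or making fear look like weak attachment. I want the whole floor to smell of home, so I will work as follows.

1. I will reserve enough soiled bedding from each litter's own cage for all its trials, matching the sampling spot and days since cage change across litters.
2. For each trial, I will mix 30 cc of it with 100 cc of clean corncob and spread it evenly, so that no patch competes with the mother.
3. I will lay her in the same position every time, start one pup at the end of the cage, and film for five minutes. She and the waiting pups must stay warm.
4. Between pups, I will discard the bedding, clean and dry the cage, and lay a new portion of that litter's mixture.
5. I will draw zones along her belly and back, then score entry into either, latency, summed time in both and mean distance to the nearer one. Immobility gets its own score.
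6. I will test several pups per litter, account for litter in the analysis, and keep those that never arrive as censored observations.

The ratio is a working recipe with little evidence on alternatives, so I need a pilot with untreated pups from several litters. Most should move off and reach her. If they freeze, I will revisit the bedding first. If they walk but arrive late, I can allow more time, although that keeps littermates separated for longer. After that, the settings stay fixed for every group.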